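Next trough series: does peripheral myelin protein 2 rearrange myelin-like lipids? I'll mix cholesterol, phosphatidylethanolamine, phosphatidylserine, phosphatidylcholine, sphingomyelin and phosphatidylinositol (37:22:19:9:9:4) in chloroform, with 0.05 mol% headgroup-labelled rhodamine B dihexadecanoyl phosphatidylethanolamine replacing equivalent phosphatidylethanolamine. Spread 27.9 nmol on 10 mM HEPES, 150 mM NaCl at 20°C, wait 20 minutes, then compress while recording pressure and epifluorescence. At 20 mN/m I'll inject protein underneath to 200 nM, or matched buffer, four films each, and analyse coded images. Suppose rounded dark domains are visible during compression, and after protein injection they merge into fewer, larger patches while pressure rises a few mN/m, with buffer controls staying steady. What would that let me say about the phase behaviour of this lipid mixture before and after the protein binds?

Your camera reports where rhodamine-PE is and how brightly it emits. This probe generally favours loosely packed lipid, so dark domains before injection indicate a more ordered phase that excludes it. A single homogeneous phase would look evenly bright.

Could the bulky headgroup create those domains? At 0.05 mol%, only one molecule in 2,000 is labelled. It could nudge a transition pressure or alter domain edges, but to create extensive coexistence it would need a mixture poised almost exactly at a phase boundary. Cholesterol-rich monolayers readily separate without it, and the same dye is present in your steady controls, so I wouldn't consider it a serious problem.

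After injection, darkness could also come from protein displacing or quenching the probe. However, if P2 merely added dark material without rearranging the lipids, you would expect the original domains to persist while new dark areas appeared. Existing domains merging is evidence of actual reorganisation, although protein may occupy part of the resulting patches. Spontaneous coarsening, or oxidation under air and illumination, could also change the pattern, but would do so in buffer films imaged on the same schedule.

You can therefore say that the mixture already shows lateral phase coexistence before protein is added. With 37% cholesterol and rounded domains, the likeliest assignment is a cholesterol-rich, liquid-ordered-like phase within a more expanded liquid. Fused domains relaxing back to circles would strengthen the case that both are fluid. P2 then associates with the film and promotes coalescence, plausibly by changing line tension or electrostatic repulsion, and the pressure rise at fixed area is consistent with partial insertion or altered packing. The film remains phase-separated, with a coarser pattern. These observations don't establish a new phase transition, the composition of the patches or where P2 sits.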